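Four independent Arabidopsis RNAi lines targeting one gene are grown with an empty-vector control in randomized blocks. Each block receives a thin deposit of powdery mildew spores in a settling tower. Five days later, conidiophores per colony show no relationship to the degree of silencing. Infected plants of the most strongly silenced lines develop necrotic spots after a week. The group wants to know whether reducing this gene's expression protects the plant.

**Question 1. Does agreement among four lines rule out protection?**

No. Every line was scored before its tissue began dying, so all could share the same false negative. Mildew requires living cells, and a thin spore deposit can make necrosis both slow and slight. Adding lines or blocks cannot correct that.

**Question 2. How should the next run differ?**

Raise deposition to around 100 conidia/mm², confirmed with agar-coated coverslips in each block, and wait seven days. Stain a leaf from at least ten plants per line with trypan blue. Individual colonies will be indistinguishable, so total the mature conidiophores in five random 0.16 mm² fields and divide by 0.8 mm². Dead and blank fields count too. Compare lines with the control within blocks, keep some thinly inoculated blocks to assess early growth, and repeat the run.

**Question 3. Will seven days suit every line?**

It may not, because the schedule derives from one mutant and weaker silencing could mean later spotting. Pilot the heavy dose, then sample each line with matched controls roughly three days after spots emerge.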